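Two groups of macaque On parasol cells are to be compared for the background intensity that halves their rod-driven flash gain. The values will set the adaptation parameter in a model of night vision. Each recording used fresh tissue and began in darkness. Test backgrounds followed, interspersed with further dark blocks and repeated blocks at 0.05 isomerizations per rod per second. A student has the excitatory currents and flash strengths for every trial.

**1. Can the student pool the dark blocks to normalize each curve?**

No. Darkness suppresses weak responses nonlinearly, and earlier light appears to ease that suppression even when bleaching is trivial. Later blocks can inflate the denominator, lowering the curve so that it crosses one half too early. Only the block preceding all backgrounds represents the original dark gain, and its flash strength should be reported.

**2. Which data are stable enough to enter the comparison?**

Use the repeats at 0.05, where weak responses are linear. Compare settled, baseline-subtracted responses to the same flash, and remove periods with lasting changes beyond trial-to-trial uncertainty. Dark repeats could reject sound cells or pass declining ones. The history effect is poorly quantified, but comparing early and late darkness in cells stable at 0.05 can reveal it.

**3. How should the model parameter be estimated?**

Fit each cell's retained gains to G = Gmax/(1 + I/I0), where I is background intensity, and compare the halving background I0 between groups. Leave Gmax free, because even initial dark gain falls slightly short of the maximum.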